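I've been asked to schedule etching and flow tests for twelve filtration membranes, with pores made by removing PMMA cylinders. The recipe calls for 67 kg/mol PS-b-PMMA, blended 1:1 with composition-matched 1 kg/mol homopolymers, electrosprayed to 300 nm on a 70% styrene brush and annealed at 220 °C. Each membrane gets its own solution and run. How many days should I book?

Independence of replicates is fine, since each is prepared separately. But the whole schedule rests on a surface rule borrowed from an undiluted material. Very short chains probably gather at a solid boundary, where their ends are better accommodated, and can change which structure forms against it.

Here, cylinders lying flat would let the matrix and its short PS coat the brush. I'd then have no channels running from face to face, and might blame twelve impermeable membranes on the etch.

This brush gives vertical cylinders in neat copolymer, but in this blend I should expect horizontal ones. I'll book only one pilot film for now, plus lower-loading films to track the primary GISAXS position, q*. A dominant in-plane peak near 0.87q* would mean flat cylinders and a recipe to rework. Flow tests go on the calendar once a cross-section of the actual blend shows cylinders spanning the film.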